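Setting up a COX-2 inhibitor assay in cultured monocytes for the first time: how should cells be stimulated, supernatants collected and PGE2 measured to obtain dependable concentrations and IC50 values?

I'd use LPS-stimulated primary monocytes and a competitive PGE2 ELISA. Plate about 100,000 cells per well in 200 µL of RPMI with 2 to 5% FBS in a 96-well plate, and rest them for an hour or two. Keep the serum lot and percentage fixed, because protein binding shifts IC50s.

Add inhibitor 30 to 60 minutes before 100 ng/mL LPS, then incubate for 18 to 24 hours. Use ten threefold dilutions in triplicate, starting around 10 µM, with DMSO at 0.1% throughout. Include unstimulated cells, LPS plus vehicle, cell-free medium and a celecoxib reference curve. Check viability afterwards, since toxicity looks like inhibition.

Spin the plate at 400 g for five minutes at 4 °C, take the supernatant without disturbing the cells, and freeze two aliquots in polypropylene at -80 °C. Before the full experiment, assay a pilot LPS sample at 1:5, 1:20 and 1:100 to find dilutions that land between 20 and 80% of maximum binding. Corrected values should agree within about 20%, and spiked PGE2 should recover at 80 to 120%. Strongly inhibited wells will need less dilution, so match the medium content of samples and standards.

Convert readings to concentrations first, express them as a percentage of the LPS vehicle control, and fit a four-parameter logistic curve with both plateaus covered. Keep each curve on one ELISA plate, fit at least three donors separately, and report the geometric mean IC50 with its confidence interval. ELISAs can overread despite good dilution and spike results, probably by detecting related COX products. That should matter little for IC50s, since those products fall too, but it varies by kit and cell type, so check a few samples by LC-MS/MS if absolute concentrations matter.

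Platelets are a common nuisance because they bring COX-1 activity, so remove them with low-speed washes during isolation. To separate enzyme inhibition from effects on COX-2 expression, induce overnight, wash, add inhibitor for 30 minutes, then give 10 µM arachidonic acid for 15 minutes. For many compounds, HTRF is quicker than ELISA, while a whole blood assay better reflects potency in plasma.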